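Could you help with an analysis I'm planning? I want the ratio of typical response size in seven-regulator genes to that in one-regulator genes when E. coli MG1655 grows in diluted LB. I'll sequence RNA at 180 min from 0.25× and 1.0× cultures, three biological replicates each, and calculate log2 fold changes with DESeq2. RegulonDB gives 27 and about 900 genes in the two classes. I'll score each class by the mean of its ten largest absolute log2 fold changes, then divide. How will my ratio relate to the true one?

Let's draw the same distribution of absolute log2 fold changes for both classes, so the true ratio is one, and see what our score does. Ten out of 27 is the top 37% of the seven-regulator class. Ten out of 900 is the top 1.1% of the one-regulator class. We are comparing a broad upper slice with an extreme tail.

Unequal group sizes would be harmless for ordinary means, where the smaller group is simply noisier. Once we select a fixed number of extremes, though, size changes the expected score. If the signed changes are normally distributed, the top 37% of magnitudes average roughly 1.4 standard deviations and the top 1.1% roughly 2.9. We would report about 0.5 when the truth is one. With exponentially distributed magnitudes, the scores are roughly 2.0 and 5.5 times the mean, giving about 0.35. Expression responses usually have heavy tails, and a few strongly induced operons could fill the larger class's top ten.

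We should also consider weakly expressed genes, whose noisy fold changes get more chances to reach the top among 900. That probably pushes the same way, but it is secondary, because the selection bias survives even with perfect measurements.

So your ratio will very likely underestimate the true one, by roughly two- to threefold if the distributions have similar shapes. Seven-regulator genes could respond twice as strongly and still appear equal or weaker. The factor depends on the tails, so we can't reliably correct it afterwards. Instead, we should apply one expression filter to both classes and divide the means, or medians, of absolute log2 fold change across all retained genes, bootstrapping by operon for an interval. If we specifically want strong responders, we can compare the same upper fraction of each class.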